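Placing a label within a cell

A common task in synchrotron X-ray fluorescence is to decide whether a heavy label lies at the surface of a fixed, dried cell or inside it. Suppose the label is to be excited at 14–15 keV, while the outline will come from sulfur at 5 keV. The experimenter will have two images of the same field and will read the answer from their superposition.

Superposition assumes a specimen of constant size, yet cells can appear to shrink while being mapped at 5 keV. This happens in glutaraldehyde-fixed, hexamethyldisilazane-dried HeLa cells on sapphire, and should be checked for in other preparations. Radiation damage is one candidate cause, as equal photon exposure deposits roughly tenfold more dose at 5 keV than at 15 keV. Moisture loss on the stage is another. Neither has been confirmed.

The natural habit of outlining the cell first can thus make surface label appear internal. Aligning on a substrate marker does not help, because sliding an image cannot resize it.

Record the label first, using 14 keV for lead or 15 keV for krypton, and sulfur second. The sequence gives usable maps, though it has not been proved superior, and a contracting outline can still make internal label seem superficial.

Laboratories differ in what they observe. Photograph your own scanned cells and unexposed neighbours on the stage before and after mapping, and distrust edge positions wherever size changes. Unless this comparison shows stable cells, leave 5 keV until last.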